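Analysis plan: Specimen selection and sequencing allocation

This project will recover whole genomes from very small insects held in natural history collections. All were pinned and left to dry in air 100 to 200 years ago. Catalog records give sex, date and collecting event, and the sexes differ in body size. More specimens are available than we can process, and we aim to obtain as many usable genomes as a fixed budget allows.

The natural first choice is the largest specimens, which started with the most DNA. However, what survives appears to depend more on preservation, and bulkier bodies may decay longer before they dry out. We therefore expect weak libraries mainly from the larger sex. An insect of about 1 mg can be enough for a good genome at these ages.

We will select the smaller sex wherever either serves, allowing for halved X depth in XY males. The number of weak libraries will be forecast as L × (1/3 to 1/2) + S × 1/10, where L and S count the larger and smaller sex. Reserve capacity will be weighted toward the larger sex, then revised from insert length, mapped fraction and duplication in a preliminary run. Genomes finishing under 10× depth or 80% breadth will receive further reads while unique molecules last. Any still deficient will contribute only their most frequent base per site.

These fractions are loosely supported, and findings elsewhere are mixed. We will check them by contrasting autosomal quality between sexes from the same collecting event.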